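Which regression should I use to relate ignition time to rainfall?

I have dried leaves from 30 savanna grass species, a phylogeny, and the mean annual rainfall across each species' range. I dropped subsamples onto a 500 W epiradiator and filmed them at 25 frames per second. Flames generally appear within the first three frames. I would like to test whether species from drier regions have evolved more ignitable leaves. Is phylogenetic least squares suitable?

**Best answer:** Remeasure before fitting anything. Three frames is about a tenth of a second, so your grasses ignited on contact and the regression would mostly describe placement noise. Faster filming is unlikely to rescue that.

Heat the spare leaves more gently, on wire mesh fixed about 1 cm above the disc, with a thermocouple reading 370–400 °C at the empty mesh. Expect roughly 1–4 seconds. These settings have had little testing, so confirm that your thinnest leaves clearly outlast placement and your thickest still flame. Then regress the new delays on rainfall.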